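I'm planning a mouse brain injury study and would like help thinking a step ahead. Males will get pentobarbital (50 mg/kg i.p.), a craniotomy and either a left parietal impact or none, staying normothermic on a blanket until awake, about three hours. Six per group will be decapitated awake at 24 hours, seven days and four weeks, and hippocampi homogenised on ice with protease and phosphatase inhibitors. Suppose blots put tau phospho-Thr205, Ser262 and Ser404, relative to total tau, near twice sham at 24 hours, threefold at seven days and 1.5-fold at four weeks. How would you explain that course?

My first thought is the anaesthetic, because cooling inhibits tau dephosphorylation, and pentobarbital can also raise phosphorylation transiently without cooling. But these mice stay warm until awake, shams receive the same dose, and the first samples come about 21 hours after waking, with no terminal anaesthetic. To explain the pattern, injured mice would need to remain appreciably colder than shams for weeks, with the largest gap at day seven. That seems unlikely in animals recovering normally.

I also wonder about the denominator, since an impact can destroy hippocampal neurons and their tau. Producing a threefold ratio by loss alone would require about two thirds of total tau to vanish while the phosphorylated pool was spared. That is a large, selective loss, and it would be obvious in the total tau bands already being collected.

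I would therefore read the course, against time-matched shams, as real injury-induced tau hyperphosphorylation that builds during secondary injury and then partly resolves. At 24 hours, axonal damage, glutamate release and calcium entry plausibly shift the balance towards kinases and away from phosphatases, especially PP2A. By seven days, glial inflammation, oxidative stress and continuing axonal degeneration could amplify that shift. Thr205 and Ser404 are targets of proline-directed kinases such as GSK-3β and CDK5, whereas Ser262 is favoured by MARK, AMPK and CaMKII, so their parallel rise suggests either reduced activity of a shared phosphatase or activation of several kinases. The fall to 1.5-fold fits subsiding inflammation and recovering enzyme balance, perhaps with clearance of the worst affected neurons.

Seven days is only the highest sampled point, and the residual elevation does not establish aggregation or progressive tauopathy. Thinking ahead, I would keep left and right hippocampi separate and freeze some tissue without phosphatase inhibitors, so that PP2A activity can be measured alongside kinase activation.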